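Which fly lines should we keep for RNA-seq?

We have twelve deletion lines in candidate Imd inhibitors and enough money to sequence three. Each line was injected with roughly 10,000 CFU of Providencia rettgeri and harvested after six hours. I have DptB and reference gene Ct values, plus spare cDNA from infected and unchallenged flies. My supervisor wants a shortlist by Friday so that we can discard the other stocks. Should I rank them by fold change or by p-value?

Measure Attacin D (AttD) before ranking or discarding anything. Under your conditions, a fly lacking a real inhibitor can have wild-type Diptericin levels, so either ranking could throw away your best line. Diptericins may already be at their maximum, though that is unproven. AttD depends on Imd alone in this infection and can still go higher.

1. Run AttD and your reference gene on the spare cDNA, including unchallenged flies of every genotype. DptB can serve as an induction control and need not agree with AttD.
2. Calculate ΔCt = Ct(target) − Ct(reference). Subtract the mean ΔCt of infected wild type to get ΔΔCt, and report 2^(−ΔΔCt).
3. Check the assay with an infected pirk mutant if you can get one. The evidence covers few regulators, and other labs report mixed results. If AttD does not exceed wild type in that control, your negatives say little, so try another transcript or a weaker challenge.
4. Shortlist lines with reproducibly elevated AttD across biological replicates.
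5. Add Defensin if you want mechanistic variety among your three. With P. rettgeri, it depends on both Toll and Imd. An increase in both transcripts fits loss of a general brake such as Pirk. An increase in AttD alone hints at something like Pickle, which represses Relish-only transcription and can be hidden by shared Toll input. Never drop a line just because its Defensin is normal.
6. Confirm the finalists over a deficiency or by rescue, because a background mutation can alter one antimicrobial peptide gene's response.
7. If the sequencing experiment will use another challenge, test your markers again. Choose those that lose induction in Relish mutants and retain it in spätzle mutants. Even AttD can depend on both pathways, as with mixed heat-killed E. coli and Micrococcus luteus.

Keep all twelve stocks until the control in step 3 works.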